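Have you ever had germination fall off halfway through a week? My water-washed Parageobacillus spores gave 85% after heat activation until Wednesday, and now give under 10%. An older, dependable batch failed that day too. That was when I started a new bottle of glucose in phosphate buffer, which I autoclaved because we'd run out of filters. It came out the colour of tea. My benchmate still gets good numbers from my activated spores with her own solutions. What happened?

The autoclaved glucose is almost certainly the cause. Glucose degrades when heated with phosphate, giving that tea colour, along with acids and reactive products that can inhibit germination. The older batch failing on the same day and your benchmate's good results both show that your spores and activation are fine.

1. Make fresh buffer at your usual pH and autoclave it without sugar. Also replace any other solutions you made from the brown bottle.
2. Prepare 1 M glucose in water (18 g of anhydrous glucose made up to 100 ml), pass it through a 0.22 µm filter and dilute it into cooled buffer. Until filters arrive, you can autoclave the glucose separately in pure water for 15 minutes at 121 °C, removing it promptly. For a short microscopy assay, glucose freshly dissolved in sterile buffer will also do.
3. Split one activated suspension between the fresh solution, the brown one and your benchmate's. You should be back near 85% in all but the brown one, which you can then discard.

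If the fresh solution also fails, check its pH, then swap in her buffer, glucose and water one at a time, borrowing her solution for your experiments meanwhile. Repeat any assays that used Wednesday's bottle, and don't try to rescue it by adjusting the pH, since the breakdown products will remain.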